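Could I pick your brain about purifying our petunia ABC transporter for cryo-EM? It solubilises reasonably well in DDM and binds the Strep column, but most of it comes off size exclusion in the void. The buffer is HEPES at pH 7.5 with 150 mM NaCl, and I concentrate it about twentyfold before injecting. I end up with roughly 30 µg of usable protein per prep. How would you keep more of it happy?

I'd suspect the twentyfold concentration first, since it concentrates DDM micelles too and crowds the protein at the membrane. Inject some unconcentrated eluate alongside a concentrated sample on a Superose 6, using tryptophan fluorescence if necessary. That column also separates aggregates from large transporters better than Superdex 200.

If the unconcentrated sample looks good, elute from less resin in small fractions and inject the richest directly. When you must concentrate, use a 100 kDa cutoff and short spins, mixing between them.

If it's already aggregated, DDM is probably stripping lipids. Try solubilising in 1% DDM with 0.2% CHS, or 1% LMNG with 0.1% CHS, then exchange on the resin into 0.02% GDN. Add 10% glycerol until the final column, keep everything cold and finish in a day. Screen these in small aliquots, with and without 2 mM MgATP plus vanadate or a known substrate, comparing peaks after ten minutes at 40 °C.

If it aggregates in every condition, suspect misfolding and try gentler expression or another host. If it starts well but deteriorates, move it into nanodiscs straight after affinity purification.

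Your 30 µg is already about 10 µL at 3 mg/mL before losses, so freeze two or three screening grids while you optimise.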